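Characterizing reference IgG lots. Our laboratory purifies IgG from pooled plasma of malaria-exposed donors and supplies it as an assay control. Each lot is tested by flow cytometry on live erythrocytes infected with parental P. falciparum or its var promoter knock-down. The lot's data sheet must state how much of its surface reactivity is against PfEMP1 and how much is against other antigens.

1. **Use mildly trypsinized knock-down cells as the baseline**, unless a matched SBP1 knockout is available. Untreated knock-downs seem to retain PfEMP1, roughly doubling the apparent reactivity to other antigens.
2. Treat intact, stage-matched trophozoite-infected cells of both lines with PBS alone or 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, then add inhibitor and wash. This dose generally removes PfEMP1 and reportedly spares RIFINs, whereas 1 mg/mL cleaves both.
3. Stain all preparations with the lot and with naive IgG at equal concentration. Subtract uninfected-cell fluorescence and then the naive signal to isolate specific binding.
4. Enter (P − T)/P for PfEMP1 and T/P for other antigens, where P is the untreated parent and T is the baseline.
5. Confirm a plateau across 0, 5 and 10 µg/mL, with a similar floor for both lines. Resistant variants, including some VAR2CSA types, defeat this correction.
6. Verify RIFIN and STEVOR survival by Western blot. The procedure has had little validation, and losing other antigens would exaggerate the PfEMP1 figure.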